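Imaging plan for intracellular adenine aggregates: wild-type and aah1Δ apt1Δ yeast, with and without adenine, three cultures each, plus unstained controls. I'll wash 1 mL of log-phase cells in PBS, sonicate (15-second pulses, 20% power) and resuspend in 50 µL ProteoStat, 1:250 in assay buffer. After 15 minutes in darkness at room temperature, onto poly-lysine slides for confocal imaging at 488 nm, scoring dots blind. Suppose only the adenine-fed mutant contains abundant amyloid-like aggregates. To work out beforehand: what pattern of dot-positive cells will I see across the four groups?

ProteoStat is a molecular rotor. It is dim when free and becomes bright when binding to ordered, amyloid-like material stops its rotation. Excitation at 488 nm suits it, so abundant aggregates should appear as dots against a weak background.

Could sonication create dots by stressing the cells? It would have to heat or damage them enough to aggregate protein widely. Brief, low-power pulses are a routine way to separate clumped yeast, whose walls tolerate them well. All four groups also get the same treatment, so an occasional damaged, brightly stained cell would add to a shared baseline without singling out one group. The unstained controls set the autofluorescence threshold, and blind scoring keeps it consistent.

I expect a clearly higher fraction of dot-positive cells in the adenine-fed aah1Δ apt1Δ mutant in all three cultures, though not every cell need score positive. The mutant without adenine and the wild type with or without adenine should all be similarly low, showing mostly faint, diffuse fluorescence and occasional dots.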